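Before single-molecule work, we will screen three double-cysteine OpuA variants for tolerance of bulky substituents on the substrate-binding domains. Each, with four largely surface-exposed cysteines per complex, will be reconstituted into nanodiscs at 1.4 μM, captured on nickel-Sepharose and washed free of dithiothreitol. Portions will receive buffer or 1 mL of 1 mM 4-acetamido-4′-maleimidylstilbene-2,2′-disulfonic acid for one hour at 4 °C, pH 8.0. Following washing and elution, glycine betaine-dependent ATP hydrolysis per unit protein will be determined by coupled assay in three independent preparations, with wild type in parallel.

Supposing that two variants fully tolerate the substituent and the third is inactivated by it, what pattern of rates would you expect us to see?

Maleimides add rapidly to accessible thiolates, and this reagent leaves a bulky, charged group on each cysteine it reaches. Because the assay averages over all transporters, a large unlabelled fraction could make a sensitive variant look tolerant. That would require the reagent to run short or react slowly. Here, 1.4 μM complex carries 5.6 μM cysteine, so 1 μmol of reagent is roughly a 180-fold excess even over a full millilitre of protein, and the competing dithiothreitol has been washed away. At pH 8.0 and 1 mM maleimide, exposed thiols react within seconds to minutes even in the cold, and nanodiscs leave both faces of the protein accessible. An hour should give essentially complete labelling, leaving too little unmodified transporter to conceal inactivation.

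The two tolerant variants should therefore hydrolyse ATP at about the same glycine betaine-dependent rate after labelling as their own buffer controls, within the scatter of the three preparations. The third should be active after buffer treatment but lose nearly all of its betaine-stimulated activity after labelling. Wild type should be unaffected. The screen should clearly identify the two variants to take forward.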